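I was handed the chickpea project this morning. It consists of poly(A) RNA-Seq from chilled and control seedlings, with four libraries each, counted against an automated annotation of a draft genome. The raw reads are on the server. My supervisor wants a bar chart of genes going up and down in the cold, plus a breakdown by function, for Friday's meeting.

Both figures assume that every row is an mRNA, and I don't know that yet. Soybean's Wm82.a2 has dozens of ribosomal DNA pieces labeled as genes, and a difference in leftover rRNA can carry them through significance, fold-change and abundance filters in one direction. I have no evidence that this chickpea annotation does the same, so I will look.

I'll BLAST its transcripts against legume nuclear and organellar rRNAs, starting at about 90% identity over 100 bases. Searching descriptions for "ribosomal" would miss unlabeled pieces and catch ribosomal protein genes, which I want to keep as their own class.

I also need each library's rRNA reads divided by its total reads, plotted by temperature and extraction day. If no models match, or the fractions are small and even, I expect little change.

Any matches come out before normalization and testing. I'll draw the bars with and without them and base the functional percentages on the cleaned list. Last, I'll inspect hits that follow the rRNA fraction within a treatment.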